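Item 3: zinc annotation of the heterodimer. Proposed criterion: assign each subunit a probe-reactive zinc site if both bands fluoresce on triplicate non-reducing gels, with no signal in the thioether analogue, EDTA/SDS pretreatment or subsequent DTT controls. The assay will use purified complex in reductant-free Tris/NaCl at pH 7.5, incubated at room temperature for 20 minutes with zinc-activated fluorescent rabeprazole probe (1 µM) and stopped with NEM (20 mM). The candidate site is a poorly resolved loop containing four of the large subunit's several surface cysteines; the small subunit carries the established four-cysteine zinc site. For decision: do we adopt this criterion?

A fluorescent band records where the probe ends up, whereas the annotation concerns where it was activated. Activated rabeprazole is a thiol-reactive species that attaches through a disulfide, and that bond can exchange with other thiols. The small subunit already supplies a zinc site capable of starting this process.

One cysteine confined within 5 nm of that site occupies a volume equivalent to a concentration of about 3 mM, some three thousand times the 1 µM probe concentration. The large subunit has several surface cysteines that might lie within reach. Taking an exchange rate constant of 1 to 10 per molar per second at pH 7.5 gives transfer times of roughly half a minute to five minutes, well inside the 20-minute incubation. Geometry could prevent contact, but nothing stated establishes that, and an activated intermediate could also diffuse to a neighbouring thiol. Both bands could therefore fluoresce with only one zinc site in the complex.

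The controls would pass in either case. The thioether analogue excludes noncovalent staining by unactivated probe. EDTA/SDS removes the established zinc and dismantles the complex, abolishing direct and transferred labelling together. DTT confirms a reducible linkage wherever it formed. NEM, in twenty-thousandfold excess over probe, should suppress scrambling during gel preparation, but cannot undo transfer that preceded the stop. Triplicates would simply reproduce the ambiguity. Four cysteines in a poorly resolved loop are compatible with zinc binding, but would also make a flexible acceptor for migrating label.

Metal content separates the alternatives much better, since one zinc versus two is a large difference beside normal analytical error. The criterion should not be adopted. Instead, measure zinc per heterodimer by ICP-MS in wild type and in an assembled variant lacking the four loop cysteines. If the value falls from about two to one, annotate the loop as a zinc site, without claiming that it activates the probe. Otherwise, retain only the small subunit's annotation.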